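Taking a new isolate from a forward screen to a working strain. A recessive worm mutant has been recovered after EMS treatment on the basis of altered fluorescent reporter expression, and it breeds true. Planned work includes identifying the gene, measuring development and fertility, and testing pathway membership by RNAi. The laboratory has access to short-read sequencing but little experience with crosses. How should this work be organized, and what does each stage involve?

Backcross first, using those crosses to map the gene, and save phenotyping for the cleaned strain. EMS leaves hundreds of other variants, some affecting growth and fertility.

1. Freeze the isolate and its unmutagenized reporter parent.
2. Generate parental males by heating L4s at 30°C for five to six hours, then maintain their male offspring by mating.
3. Cross about eight males with three mutant L4 hermaphrodites on a small bacterial spot. Plentiful male progeny indicate success. Single F1 L4 hermaphrodites with normal reporter expression, since self progeny look mutant. About a quarter of F2s should be mutant.
4. Pool 20 to 50 confirmed mutant F2 lines and sequence at roughly 30-fold coverage or more, alongside the parent. Look for damaging changes where EMS variants approach 100% frequency.
5. Meanwhile, complete four to six backcrosses and freeze two independent lines. Check that the reporter is homozygous, because dosage affects brightness.
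6. Confirm the gene by rescue or by recreating the mutation with CRISPR. Complementation testing is cheaper if an allele exists.
7. Measure time to adulthood and total broods against the parent at 20°C, using 10 to 15 mothers in each of three repeats. Do this on both OP50 and the RNAi food, HT115 with empty vector, since a leftover mutation can be nearly silent on OP50 yet severe on HT115. Start from bleached eggs, as a little OP50 can mask the defect. Attribute defects to your gene only if an independent allele shares them or rescue corrects them.
8. Run pathway RNAi in both strains with empty vector and positive controls. Confirm key interactions with mutants, since partial knockdown cannot establish pathway order.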